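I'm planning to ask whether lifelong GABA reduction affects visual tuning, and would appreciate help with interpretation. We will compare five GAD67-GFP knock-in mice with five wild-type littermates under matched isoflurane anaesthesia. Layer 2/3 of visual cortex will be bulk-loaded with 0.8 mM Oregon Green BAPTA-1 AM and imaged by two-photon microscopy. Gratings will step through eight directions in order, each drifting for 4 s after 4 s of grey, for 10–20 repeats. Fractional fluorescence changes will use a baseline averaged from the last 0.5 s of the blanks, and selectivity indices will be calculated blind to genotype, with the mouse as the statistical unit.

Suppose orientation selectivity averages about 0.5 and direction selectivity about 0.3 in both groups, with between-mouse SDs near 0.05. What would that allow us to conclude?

With directions presented in a fixed order, any calcium signal left from one grating always falls on the same next grating, so it would not average away over repeats. What matters is how much survives the blank. Somatic Oregon Green BAPTA-1 transients decay with a time constant of roughly a second, and your baseline window opens 3.5 s after the grating stops. That leaves about 3% of the signal, so a 10% fluorescence response would leave roughly 0.3% in the following baseline, and less again during the next stimulus. This would move an index by a hundredth or two at most. To distort the comparison, decay would have to take several seconds, which is not expected for this dye in healthy neurons of either genotype. Your 4 s blanks are adequate.

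You could therefore conclude that the lifelong GABA reduction in these mice produces no detectable change in average orientation or direction selectivity in layer 2/3 under isoflurane. With five mice per group and an SD of 0.05, the standard error of the genotype difference is about 0.032. With eight degrees of freedom, the 95% confidence interval is about ±0.07 around your observed difference of zero.

That interval tells you how strong the negative result is. It argues against changes larger than roughly 15% of the orientation index or 25% of the direction index, while leaving smaller effects possible. I would report each difference with its interval and plot the individual mouse means, stating that both forms of tuning are largely preserved in animals that develop with one functional copy of the GAD67 gene.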